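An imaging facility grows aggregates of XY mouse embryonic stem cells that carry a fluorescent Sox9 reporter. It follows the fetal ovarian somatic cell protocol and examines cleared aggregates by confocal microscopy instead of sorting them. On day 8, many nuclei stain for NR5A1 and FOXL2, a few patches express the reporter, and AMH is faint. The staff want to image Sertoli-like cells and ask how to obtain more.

**1. Why does the Y chromosome not suffice?**

This recipe favors ovarian identity even in XY cells. Lingering WNT activity from the early CHIR99021 may be responsible, although that is unproven. CHIR99021 must stay because it induces Nr5a1, so WNT is inhibited afterward.

**2. What should the facility change?**

On day 4, it should add 20 μM IWR1 to medium containing 20 ng/mL BMP4 and 2 ng/mL FGF9, preferably with 10% KnockOut Serum Replacement. A customary 2 μM dose is tenfold below the one known to work, and extra FGF9 is no substitute. BMP4 stays despite its pro-ovarian role in embryos, because functional Sertoli-like cells form in its presence. Fixation should wait until about day 8, since differentiation is incomplete on day 6.

**3. Can reporter-positive cells simply be counted?**

No, because PAX8-positive supporting-like cells also express Sox9. The staff should stain for NR5A1, AMH and PAX8, and count cells with strong NR5A1 and Sox9 signals that contain AMH and lack PAX8. Aggregates grown without IWR1 provide the negative control.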